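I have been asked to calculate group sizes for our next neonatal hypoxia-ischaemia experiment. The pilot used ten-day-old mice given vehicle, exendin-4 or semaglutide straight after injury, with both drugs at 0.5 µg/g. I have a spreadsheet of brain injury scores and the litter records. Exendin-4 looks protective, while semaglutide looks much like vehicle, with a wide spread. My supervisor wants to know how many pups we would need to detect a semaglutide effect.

A power calculation would treat that spread as noise, but it could be benefit mixed with harm. At this dose, semaglutide can make injured pups hypoglycaemic for a day or longer and kill some, while exendin-4 leaves glucose normal. Low glucose worsens brain injury, so adding animals could just repeat a harmful regimen.

First I'll count deaths by group. If dead pups received the maximum score, I'll also summarise survivors separately.

Then I need blood glucose from injured pups in every arm, before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, I'll propose vehicle and single semaglutide doses of 0.5 and 0.25 µg/g, each with and without oral glucose, starting at 2 mg/g. We'll remeasure to confirm correction and take temperatures back in the nest, since cooling could inflate the benefit.

The masking explanation is probable but unproven. Protection at the original dose plus glucose, against vehicle plus glucose, would support it. I'll base group sizes on a regimen with normal glucose and no excess deaths.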